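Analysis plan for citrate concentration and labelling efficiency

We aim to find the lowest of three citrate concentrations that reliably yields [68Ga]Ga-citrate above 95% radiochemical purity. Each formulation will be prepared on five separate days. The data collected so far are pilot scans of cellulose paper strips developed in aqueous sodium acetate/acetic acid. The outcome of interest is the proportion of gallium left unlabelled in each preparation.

Formulations will be compared on iTLC-SG in acetate buffer, which resolves free gallium (Rf about 0.1) from product (about 0.9). Purity will equal 100 × product counts / total counts, corrected for background and decay. Pilot scans will be excluded because free gallium can split on paper between 0.2 and 0.95, overlapping the product and flattering poor formulations. Origin activity on a parallel iTLC-SG strip in acid-citrate-dextrose will quantify colloid. As evidence across laboratories is inconsistent, the analyst must first demonstrate that eluate in the acetate system produces only a near-origin peak.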